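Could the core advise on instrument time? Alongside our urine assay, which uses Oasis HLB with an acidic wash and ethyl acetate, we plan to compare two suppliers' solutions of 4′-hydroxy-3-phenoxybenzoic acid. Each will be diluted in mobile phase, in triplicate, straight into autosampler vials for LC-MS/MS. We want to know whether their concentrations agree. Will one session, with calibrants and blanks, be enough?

Before booking, we look for any stage where part of a sample gets left behind, since a target concentrated in that part will read low. Surveys of deer hides, for example, miss a worm whose nodules stay on the carcass.

Your urine extraction has such a stage. It returns only a tenth or so of this phenolic acid, possibly because the sorbent won't release it, and a job using it would need time for comparing cartridges.

These solutions, though, never touch a cartridge. Dilution creates no discarded fraction, so there is nowhere for that loss to occur. One session is enough. Bring the six vials with your calibrants and blanks, and we'll alternate the suppliers in the injection order and compare their means as usual.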